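Electroporating RBL-2H3 mast cells is supposed to reveal how an introduced gene changes secretion. Cells that miss the plasmid keep secreting, however, and can mask its effect in the well. After a day of recovery, one day of the antibiotic G418 enriches cells carrying the plasmid's resistance marker.

A fluorescent reporter for the protein αSMA is supposed to identify activated heart fibroblasts. Early after injury it misses most of them, probably because fluorescence trails the protein. Both methods understate a difference because they reach only some of their intended cells.

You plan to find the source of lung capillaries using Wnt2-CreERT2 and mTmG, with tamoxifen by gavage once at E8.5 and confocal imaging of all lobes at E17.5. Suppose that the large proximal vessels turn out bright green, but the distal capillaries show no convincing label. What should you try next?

A negative result here assumes that the treatment reached the relevant cells. Those it missed would develop normally and receive no credit.

| Case | Reassuring sign | Cells missed | Tempting error |
|---|---|---|---|
| Mast cells | Some express the gene | Untransfected cells | The gene does nothing |
| Heart | Glowing cells are mostly activated | Dark, activated cells | Dark means resting |
| Lung | Large vessels glow | Unrecombined progenitors | Capillaries arise elsewhere |

The remedies don't transfer, because neither selection nor waiting can mark a lineage that never recombined.

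The fact to learn is that two Rosa26 reporters can differ more than tenfold after one pulse. With this driver, faint R26R-EYFP labels far more cells than bright mTmG and reveals capillary descendants. Nobody has established why.

Next, cross driver heterozygotes to EYFP/mTmG mice and keep the induction unchanged. Compare labeled fractions by flow cytometry within several litters. Stain thick single-reporter sections with anti-GFP, look for labeled endomucin-positive, VWF-negative cells, and exclude leak with tamoxifen-free controls. Report the labeled capillary fraction as a lower bound.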